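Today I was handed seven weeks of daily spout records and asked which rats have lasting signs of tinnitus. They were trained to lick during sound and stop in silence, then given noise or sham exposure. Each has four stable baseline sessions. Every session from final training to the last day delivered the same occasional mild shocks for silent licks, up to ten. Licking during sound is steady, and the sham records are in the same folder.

I'll compare each rat's licks per silent trial, by preceding band, with the upper limit of its four baseline sessions. That comparison misleads when shocks stop after exposure, because suppression fades and even shams cross the line. Here the same limited shocks continued throughout, so that source of drift is absent and the baseline cutoff applies. After dropping lick-free runs that start on a sound trial, I'll call rats positive if at least one band stays above cutoff through weeks five to seven, with the routine sham and hearing checks.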